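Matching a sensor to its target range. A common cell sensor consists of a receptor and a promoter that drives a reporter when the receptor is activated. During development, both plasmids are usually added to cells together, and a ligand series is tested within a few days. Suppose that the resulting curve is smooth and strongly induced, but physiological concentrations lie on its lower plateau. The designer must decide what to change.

The first thing to change is how the receptor is expressed. A transient assay can place EC50 more than a hundred times higher than the same circuit gives after integration. Variation in plasmid number between cells is the probable reason, and DNA titration does not remove it. Strong induction at saturation says little about sensitivity.

Integrate the receptor, and preferably the reporter, using transposons with separate selection markers. After about ten days of selection, expose the pool to vehicle and 1 pM to 10 µM ligand for about 24 hours, alongside transient and receptor-free controls. Cloning can wait.

Fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), where c is concentration and h is the Hill slope. Then ask whether target concentrations give graded signals exceeding the vehicle mean by three standard deviations. Screen clones if the pool is marginal, and reserve amplification for stable cells that still fail.

The effect has been characterized too narrowly to predict its size for another receptor. A sensor intended for transient use should still be judged in that format.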